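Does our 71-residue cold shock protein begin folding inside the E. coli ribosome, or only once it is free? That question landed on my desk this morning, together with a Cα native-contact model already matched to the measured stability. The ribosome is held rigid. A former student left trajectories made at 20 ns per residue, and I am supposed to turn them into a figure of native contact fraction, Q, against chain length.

These trajectories are produced by inserting a bead at the tunnel's inner end on a timer, whether or not the preceding beads have moved along. Q therefore reflects outward diffusion as well as folding. If the timer is too quick, the chain seems to bunch up, and the added contacts could pass for early folding. Simply plotting the inherited runs would not even give me a safe lower bound, and folding after release would not protect them.

I will run 200 ns per residue, bring both sets to about 40 independent trajectories, and compare mean Q with standard errors at each length. Agreement lets me keep 20 ns. Otherwise I will test 200 against 2,000 ns, continuing until a setting matches the slower one.

The bunching explanation has only indirect support. If I see an excess, I can check whether it comes with a fuller tunnel, fades when growth pauses, and vanishes without the ribosome.

If Q stays low, I will partly fold chains in the tunnel using stronger contacts and then restore the calibrated strength. Quick melting would indicate that structure is unstable there.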